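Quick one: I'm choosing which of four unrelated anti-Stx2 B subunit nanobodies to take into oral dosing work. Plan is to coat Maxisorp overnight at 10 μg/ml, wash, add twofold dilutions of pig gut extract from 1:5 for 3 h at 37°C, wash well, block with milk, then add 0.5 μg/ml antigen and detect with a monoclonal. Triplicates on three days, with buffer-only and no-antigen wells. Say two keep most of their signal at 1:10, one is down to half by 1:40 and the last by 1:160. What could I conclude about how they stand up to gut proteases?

My first question is whether a nanobody stuck to plastic behaves like one in solution. Adsorption could hide a cleavage site or loosen the fold, and with four unrelated sequences that wouldn't cancel exactly. But the assay only counts molecules that can still bind antigen, so those badly unfolded by coating contribute to neither the treated nor the buffer signal. The ones counted are compact, folded domains with their binding loops exposed. To erase these differences, plastic would have to shift one nanobody's susceptibility at least fourfold relative to another's, and more than sixteenfold between the best and worst. I could imagine it swapping close neighbours, but I doubt it would overturn that spread.

I also wonder whether the extract lowers signal by some route other than digesting the nanobody. Leftover protease could attack the antigen or monoclonal, but thorough washing and a milk block should leave very little. Stripping or masking of the coat is possible, although two nanobodies keeping their signal at 1:10 argues against a general effect, and the others fail in much more dilute extract. Extract with protease inhibitors would be a simple confirmation.

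Finally, dividing by each buffer-only signal corrects for different starting signals, but not for a saturated readout, which could hide some early loss. Since the antigen is captured directly by the surviving coat, I'd expect signal to track that coat reasonably well, provided the absorbances are on scale.

I'd conclude that the first two are the most resistant to these pig gut proteases, the third is intermediate, and the last is the most sensitive, losing half its signal with about fourfold less extract than the third. I'd take the first two forward, though these data don't separate them. The ranking doesn't give an intestinal half-life or establish survival in stomach acid and pepsin.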